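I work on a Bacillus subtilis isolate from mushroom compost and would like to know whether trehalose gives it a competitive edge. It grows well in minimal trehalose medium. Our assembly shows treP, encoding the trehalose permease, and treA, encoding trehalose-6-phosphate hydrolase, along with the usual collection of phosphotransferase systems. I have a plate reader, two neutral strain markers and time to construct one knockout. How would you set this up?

Delete treA in frame, after checking that the genome offers no likely replacement for the hydrolase. Phosphotransferase permeases can share substrates, so a treP mutant might still feed on trehalose and conceal the advantage. Whether your isolate has such a route is unknown, but trehalose phosphate would need cleaving whichever permease supplied it.

1. Follow washed cells on trehalose alone for about 72 hours, with parent and carbon-free controls.
2. Measure sensitivity separately, because trapped sugar phosphate can inhibit growth. For each strain, divide the area under its broth growth curve with trehalose by the area without. Allowing for replicate scatter, a mutant value above one suggests continued use, and one below it shows inhibition.
3. If the mutant is inhibited, seek a lower dose that spares it and still benefits the parent.
4. Confirm normal glucose growth and rescue with treA.
5. Compete the strains on another carbon source, with and without trehalose. The final mutant-to-parent ratio divided by the initial ratio should be near one without trehalose.

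If inhibition persists, attribute the disadvantage to lost nutrition and sensitivity together.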